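A measurement named after one ingredient overstates it whenever other things count towards the total. Two items in today's reading show this.

Arginine-rich calf thymus histone is traditionally treated as histone H3, yet related proteins purify with it and can make up most of the powder. If I weigh it out as H3, I exaggerate my dose and credit H3 with whatever its companions do.

Calipers on a small mouse cheek tumor also grip the surrounding muscle, so they can report a sizeable volume where there is hardly any tumor. Measuring again keeps the error. Imaging helps because the healthy side of the same animal can be subtracted.

In both, I'd need a way to separate the target from its company. Now for my own job.

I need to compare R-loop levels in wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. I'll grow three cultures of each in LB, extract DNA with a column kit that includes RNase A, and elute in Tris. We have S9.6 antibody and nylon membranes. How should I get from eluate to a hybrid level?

The spot is my weighed powder, and DNA:RNA hybrid is the name on the bottle. The companion is double-stranded RNA, which S9.6 also binds and which RNase A, preferring single strands, can spare. Raw spots would overstate hybrids.

I might hope to use wild type as my healthy cheek, but there the comparison fails. The RNA signal can be highest in the mutant and drop with RNase HI overproduction, so rescue proves nothing about identity, and each sample needs its own background.

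I'll take two 300 ng aliquots per preparation, add 2 units of RNase III to both and RNase H to one, and leave them three hours at 37°C. After phenol/chloroform extraction and ethanol precipitation, I'll spot half of each on one membrane. The double digest should be nearly blank, and only the difference within each pair counts as hybrid.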